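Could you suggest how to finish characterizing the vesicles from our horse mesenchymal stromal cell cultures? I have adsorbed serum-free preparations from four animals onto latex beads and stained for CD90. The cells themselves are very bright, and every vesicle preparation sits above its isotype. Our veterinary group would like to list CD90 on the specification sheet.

Your priority is a batch of vesicles that lack CD90. An antibody can cling to such vesicles more than its isotype does, so bright cells and agreement among horses cannot establish specificity.

Find equine cells, preferably several types, that you can confirm are CD90-negative. Harvest their vesicles exactly as you do yours. Stain equal amounts with one filtered, titrated CD90 conjugate at one concentration, alongside a known positive vesicle and antibody pair.

Also expose blocked, empty beads to each antibody, as blocking does not satisfy every lab. If they stay fluorescent, try labeling and washing the vesicles before adsorption, carrying an antibody-only tube through too. The negative vesicles remain essential in either order, because CD90 can read falsely positive even with pre-staining.

Calculate specific signal as stromal vesicle fluorescence minus negative vesicle fluorescence. List CD90 only if this repeatedly exceeds the scatter among negative batches, and confirm it by immunogold electron microscopy. Similar shifts mean that no specific staining was detected, although a little CD90 could still be present.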